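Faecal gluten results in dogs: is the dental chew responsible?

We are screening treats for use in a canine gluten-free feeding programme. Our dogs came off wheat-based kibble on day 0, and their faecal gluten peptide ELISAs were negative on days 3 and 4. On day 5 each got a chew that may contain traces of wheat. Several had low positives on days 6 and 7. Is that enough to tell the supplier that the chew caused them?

Accepted answer: No, because the kibble remains a candidate. In people, gram quantities of gluten can be shed on and off for a week or longer, with gaps of several negative days. The late concentrations resemble those after a fresh trace dose. Even the human evidence is slim, and dogs may differ, but you cannot assume two negative days prove clearance.

Log the present results as indeterminate, noting that they fit the chew while delayed excretion remains possible. Then measure the canine background directly. Withdraw wheat for about two weeks, as an unproven starting point, and require negative faeces. Randomly assign chew or no chew, and prevent access to other dogs' food and droppings. Collect every motion on the same schedule, blend it and test two portions.

Let q be the fraction of chew dogs turning positive and c the fraction of controls. Assuming independent sources, detection due to the chew is (q − c)/(1 − c). With few dogs this will be imprecise, and it won't settle any single animal's result. Have the chew itself assayed before approaching the supplier.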